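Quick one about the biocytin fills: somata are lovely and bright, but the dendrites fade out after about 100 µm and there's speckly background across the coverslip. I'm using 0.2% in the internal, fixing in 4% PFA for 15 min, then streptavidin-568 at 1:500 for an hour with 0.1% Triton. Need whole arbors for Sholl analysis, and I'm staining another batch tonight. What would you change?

I'd strengthen the permeabilization and spin the streptavidin. Fading dendrites suggest incomplete labelling or filling, while speckles are usually conjugate aggregates.

Keep your fixation, wash three times in PBS, then block for an hour in 3% BSA with 0.3% Triton. Avoid milk, which contains biotin. Spin the streptavidin stock at about 12,000 g for 10 minutes, pipette from the top, and use it at 1:1000 in filtered 1% BSA with 0.1% Triton, overnight at 4 °C in a dark, humid box. Finish with four 10 minute washes, never letting the coverslips dry.

Include an unfilled coverslip. Speckles on bare glass suggest aggregates, whereas puncta inside cells suggest endogenous mitochondrial biotin. Don't use an avidin/biotin block on filled cells, since it would mask your biocytin too.

If dendrites still fade, the fill is probably limiting. For any cells you haven't patched yet, use 0.4 to 0.5% biocytin with osmolarity checked, hold for 15 to 20 minutes, withdraw slowly to reseal, and allow another 10 to 20 minutes before fixing.

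Before discarding the old batch, reimage it with the soma deliberately saturated, as the thin branches may already be there. For Sholl, keep only cells whose dendrites end in distinct tips.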